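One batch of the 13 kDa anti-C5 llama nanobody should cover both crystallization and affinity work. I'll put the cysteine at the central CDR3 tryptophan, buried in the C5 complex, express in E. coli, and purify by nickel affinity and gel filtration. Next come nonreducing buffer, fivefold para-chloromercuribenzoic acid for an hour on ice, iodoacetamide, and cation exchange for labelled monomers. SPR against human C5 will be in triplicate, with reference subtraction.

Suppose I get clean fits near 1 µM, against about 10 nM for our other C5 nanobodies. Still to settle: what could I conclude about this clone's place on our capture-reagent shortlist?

The protein going onto your SPR instrument would differ from your candidate reagent at the centre of its binding site. Replacing tryptophan with cysteine removes roughly 120 cubic ångströms of buried side chain. The mercuribenzoate then adds a rigid group nearly a nanometre long, ending in a negative charge, where C5 normally packs against an indole ring. It is very unlikely to be a good substitute.

Set that beside the gap you want to interpret. Going from 10 nM to 1 µM is a hundredfold change, or about 2.7 kcal/mol at room temperature. Losing a buried interface tryptophan can cost roughly 2–4 kcal/mol, or about thirtyfold to a thousandfold, before any clash from the label. The modification could easily explain the whole difference. Clean fits, triplicates and reference subtraction won't reveal this, because a uniformly impaired nanobody can still give excellent one-to-one binding.

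Incomplete labelling is a much smaller concern. Mercurials generally react with accessible thiols in seconds to minutes, so a fivefold excess for an hour should suffice even on ice, and this residue should be accessible without C5. Any molecules that escape still lack the tryptophan and will mostly be capped by iodoacetamide, so no fraction of the batch represents the parent.

You could conclude only that the labelled mutant binds at about 1 µM. The original clone probably binds considerably more tightly and could match or beat the others, so keep it on the shortlist, unranked. Express the unmodified nanobody and measure it alongside them, paying particular attention to off-rate. At an illustrative on-rate of 100,000 per molar per second, 1 µM means a complex half-life of about seven seconds, against twelve minutes at 10 nM, which matters greatly during washes. For crystallography, make a separate batch with the cysteine at an exposed framework position away from the CDRs, and check that it still binds, since the present label could also disrupt the complex.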